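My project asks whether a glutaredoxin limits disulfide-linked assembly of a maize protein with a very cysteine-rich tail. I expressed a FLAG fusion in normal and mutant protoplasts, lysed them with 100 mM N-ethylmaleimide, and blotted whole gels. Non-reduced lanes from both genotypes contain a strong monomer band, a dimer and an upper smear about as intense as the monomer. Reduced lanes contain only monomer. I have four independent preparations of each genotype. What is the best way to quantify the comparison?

Quantify the non-reduced lanes you already have. Cysteine-rich proteins cause trouble when every sample runs entirely as oligomer, because extra disulfides then have no visible effect and graded reduction is needed to expose them. Both of your genotypes show plenty of monomer beside the oligomer. The measurement has room to move in either direction, so the usual pairing of non-reduced and reduced lanes is sufficient.

1. Choose exposures within the detector's linear range, with no saturated pixels in the monomer band or the smear.
2. Check an untransfected control for bands that the antibody recognizes nonspecifically.
3. Use the ladder to define monomer, dimer and oligomer regions, extending the last to include the wells. Apply the same boundaries and background subtraction to every lane.
4. Calculate oligomer/(monomer + dimer + oligomer) for each non-reduced lane. Because this is a ratio within a lane, modest loading differences largely cancel.
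5. Use the reduced lanes to estimate expression, normalized to a total protein stain. Their complete collapse makes this reasonable and supports disulfides as the links holding the smear together. Note any large expression difference, since abundance can itself influence assembly.
6. Treat each independent preparation as one observation. If the genotypes were prepared in pairs, subtract the normal value from the mutant value within each pair, and report the mean difference with its confidence interval. Otherwise, use an unpaired comparison.
7. Plot all the values alongside an uncropped blot.

A consistently larger fraction in the mutant would support your hypothesis. Similar fractions would also be informative, within the precision that four preparations allow. Describe the result as the oligomer fraction of the tagged protein in thiol-blocked extracts, since large and small species may transfer unequally and the native protein may behave differently. If you later change the tag or lysis buffer, confirm that a measurable mixture is still present.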